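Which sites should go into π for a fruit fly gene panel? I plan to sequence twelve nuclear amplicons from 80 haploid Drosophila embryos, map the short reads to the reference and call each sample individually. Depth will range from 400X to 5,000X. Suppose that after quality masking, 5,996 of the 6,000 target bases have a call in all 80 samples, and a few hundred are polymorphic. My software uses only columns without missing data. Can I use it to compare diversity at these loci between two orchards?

Yes, use it as it stands.

Restricting an analysis to complete columns causes trouble when the discarded columns hold much of the variation. That happens in haploid fly genomes of uneven depth called individually from short reads. Many sites there lack a call in somebody, those sites are disproportionately variable, and removing them lowers diversity and makes the samples resemble the reference. With such data you would plot distances against depth with and without the restriction, and give it up if diversity per site fell.

Your deciding fact is that 5,996 of 6,000 columns survive. Even if all four excluded bases were polymorphic, they would be four among a few hundred. Whatever caused those calls to fail, the software has almost nothing to remove. Your depths are unequal, but even the lowest is very deep, so there is no shallow group to set aside.

For each pair of embryos, count the differences and divide by 5,996, which keeps invariant bases in the denominator. Average within each orchard for π and across orchards for Dxy. Go ahead with all 80 samples and the default setting.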